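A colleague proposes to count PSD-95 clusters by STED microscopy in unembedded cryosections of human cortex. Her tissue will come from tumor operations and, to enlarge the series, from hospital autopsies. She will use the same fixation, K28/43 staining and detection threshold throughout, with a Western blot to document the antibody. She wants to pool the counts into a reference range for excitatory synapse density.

The plan needs evidence that the antibody labels synapses in both sources. In resin array tomography, K28/43 works on surgical cortex but gives no specific signal on autopsy cortex prepared identically. The cause is unknown, and it isn't established whether unembedded sections behave likewise. If they do, her reference range would be pulled down by a staining failure. A blot cannot settle that.

She should stain autopsy and known-good surgical cryosections together with K28/43, an independent PSD-95 antibody and anti-synapsin. The test is whether clusters sit beside synapsin once nuclear signal and lipofuscin are set aside.

Agreement between the PSD-95 antibodies in both sources would justify keeping K28/43. Failure of both would call for a review of preservation and processing. If K28/43 alone fails, she should screen siblings on her autopsy cryosections. K28/37, K28/74 and K28/77 work in resin and are worth trying, although they aren't known to restore surgical densities.

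I recommend running this pilot first, using one passing clone throughout, and reporting the two sources separately.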